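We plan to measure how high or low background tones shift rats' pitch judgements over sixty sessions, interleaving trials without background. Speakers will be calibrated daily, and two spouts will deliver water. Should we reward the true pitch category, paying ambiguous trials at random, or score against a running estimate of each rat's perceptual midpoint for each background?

Speaker drift is the usual concern, but daily calibration covers it. Look instead at the long exposure to scoring that penalises what you want to measure. Any learner whose errors fall mostly on one side gains by leaning the other way.

Even with random pay in the middle, a background that raises perceived pitch produces mostly mistaken "high" choices on the remaining trials. I would expect your rats to compensate, making the illusion look too small, though I can't say how quickly.

Take the second option. Train to unbiased performance without background, then fit all conditions jointly after each trial, with one shared decision bias and a perceptual shift per background, fixed at zero for silence. Seed the priors from earlier sessions or other rats. Since this extends the method to a new species, check for shrinking shifts across sessions. Reward "high" whenever pitch exceeds that background's estimated perceptual midpoint, leaving the decision bias out of the boundary.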